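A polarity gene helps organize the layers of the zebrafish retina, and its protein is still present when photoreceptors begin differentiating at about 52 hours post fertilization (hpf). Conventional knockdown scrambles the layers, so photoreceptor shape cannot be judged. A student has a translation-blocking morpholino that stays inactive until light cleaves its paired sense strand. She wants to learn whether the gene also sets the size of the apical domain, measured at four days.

**1. What is wrong with the usual choice of irradiating just before differentiation?**

It favors a finding of no effect. The morpholino has to be freed and bind its message, and even then it only stops new synthesis. Protein already in the cell keeps working until it decays. The whole delay can approach a day, so even ten hours of lead may leave the photoreceptors looking normal.

**2. How should she choose the time?**

She should use uncaging time = event onset − lead time, starting with a lead of 22 hours. That gives 52 − 22 = **30 hpf**. Layering is unfinished then, but leftover protein probably supports it for a while.

She anneals morpholino and sense strand at about 1:1, injects, and finds an exposure at 5 hpf that reproduces the conventional knockdown. This may take up to about 20 minutes. She then pilots 24, 30, 36 and 42 hpf and keeps the latest time that gives a robust phenotype with intact layers. The pilot matters because the exact lag and its cause are poorly established. A short-lived protein, or a gene not yet expressed at uncaging, may need much less lead.

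**3. What must she check before drawing a conclusion?**

Caging can leak, so she keeps injected, unirradiated siblings until fixation. She confirms that photoreceptors still differentiate, since knockdown can remove half or more of the rods, and targeting redundant paralogs together can leave almost no photoreceptors. She reports cell counts beside the apical fraction, which is the distance from the outer limiting membrane to the inner segment tip divided by the distance from the outer plexiform layer to that tip.

Before believing a negative result, she stains for the protein at 52 hpf. If she needs to act as late as 50 hpf, she should inhibit the protein directly, because failed late uncaging does not show that it is dispensable.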